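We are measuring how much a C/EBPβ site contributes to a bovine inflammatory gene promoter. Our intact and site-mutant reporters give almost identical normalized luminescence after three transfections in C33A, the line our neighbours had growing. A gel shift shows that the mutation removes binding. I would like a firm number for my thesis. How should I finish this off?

Most people would add replicates, but those cannot help if the host doesn't use the site. In HPV reporters, activating C/EBPβ-site mutations that lower HeLa activity about fourfold barely register in C33A, possibly because it is deficient in the chromatin remodellers BRM and BRG1. Findings differ between laboratories, so test this for your promoter.

Run your pair in C33A and bovine cells expressing the gene, beside a proven activating-site mutant and its parent. Estimate your effect where that control drops. Induction by extra C/EBPβ won't qualify a host, since it can be indirect.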